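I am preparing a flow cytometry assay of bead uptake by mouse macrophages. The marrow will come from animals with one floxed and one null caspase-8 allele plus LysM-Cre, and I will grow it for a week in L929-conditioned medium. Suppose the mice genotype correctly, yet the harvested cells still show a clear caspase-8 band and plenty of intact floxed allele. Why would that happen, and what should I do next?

This combination has failed to give deficient macrophages, even though pairing a floxed allele with a null usually improves deletion. The cause is not established. Possibly, needing just one excision kills progenitors early and leaves cells that escaped deletion to fill the dish. The medium or floxed construct could instead be responsible, and weak Cre activity is also worth suspecting. Whatever the reason, you could not score those cells as knockouts.

Flox/flox marrow with a myeloid Cre can yield deficient macrophages without necroptosis rescue, though this may depend on partial or late deletion. Neither that genotype nor high-dose M-CSF is a proven improvement, and results differ between labs. Test it before rebreeding your colony.

1. Obtain flox/flox marrow from about three Cre-positive and three Cre-negative mice. The recipe has worked with female C57BL/6 LysM-Cre animals, but another floxed line could behave differently.
2. Split each sample between your L929 medium and DMEM containing 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and 100 ng/mL M-CSF.
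3. Replate on day 6 at 1.75 million cells per well in six-well plates.
4. On day 7, compare viable yield, caspase-8 by immunoblot, residual floxed allele by PCR, and LDH release. Deficient cultures can show more death even at rest.
5. Add your beads and repeat the LDH measurement.
6. Leave RIPK signaling intact in the main arm. Use 30 µM necrostatin-1 only in parallel, because it suppresses some cytokine responses and can hide part of the phenotype.

If caspase-8 remains, withhold that batch from the uptake comparison. If yield is poor or death is high, try a Ripk3- or Mlkl-deficient background with matched controls, knowing that Ripk3 loss alters cytokine responses and may not reduce resting death. If you get ample, well-deleted cells with modest death, run the cytometry without rescue in whichever medium worked, and verify every batch.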